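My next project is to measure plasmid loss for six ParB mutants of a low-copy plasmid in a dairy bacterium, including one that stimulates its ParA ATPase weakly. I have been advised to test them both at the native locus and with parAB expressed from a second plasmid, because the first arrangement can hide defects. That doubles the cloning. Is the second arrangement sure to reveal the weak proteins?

No, it is established for E. coli mini-F, and whether it carries over to your system is unsettled. In mini-F, SopB variants with poor ATPase stimulation add little loss at their native locus but raise it hundreds of times when a separate plasmid supplies sopAB at about tenfold the native level. You should therefore regard mild native-locus loss as leaving your proteins' function open.

Limit the cloning by starting with wild type and your weak stimulator. Express each parAB from a compatible low-copy vector, aiming for a similar excess, beside a test plasmid with the centromere but no parAB or addiction system. Pregrow with both selections, drop the test plasmid's, and replica-plate timed samples to get loss per generation. Run three or more assays with partition-free and native-locus controls, and immunoblot ParA.

You are looking for full stability with wild type and a wider mutant gap than at the native locus. If either is missing, check protein levels and try adjusting expression first. Once both hold, rank the other five this way, and take natural stability from their native-locus rates.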